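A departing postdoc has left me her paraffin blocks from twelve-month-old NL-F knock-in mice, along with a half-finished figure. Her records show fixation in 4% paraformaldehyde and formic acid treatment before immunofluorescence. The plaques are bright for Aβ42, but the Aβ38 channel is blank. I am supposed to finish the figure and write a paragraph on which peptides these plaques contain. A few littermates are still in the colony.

That blank channel comes from knock-in tissue given paraformaldehyde and then formic acid, which can leave Aβ38 undetectable while Aβ42 looks fine. I cannot call the peptide absent yet. I will perfuse the littermates with PBS and fix one hemisphere in Bouin's fluid for a day and the other in paraformaldehyde. Both will get paraffin embedding, four minutes in 98% formic acid, and identical double-labelling and imaging. The evidence is only qualitative, so this check matters. If Aβ38 appears only after Bouin's, the blank reflects preparation. Meanwhile, I will label it possibly artefactual.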